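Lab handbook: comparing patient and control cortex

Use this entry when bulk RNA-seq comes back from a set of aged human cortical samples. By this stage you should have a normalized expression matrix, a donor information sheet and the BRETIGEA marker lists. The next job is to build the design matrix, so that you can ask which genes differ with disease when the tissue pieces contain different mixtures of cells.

1. Compute the median pairwise correlation among each type's top 100 markers, because even incoherent markers produce scores. As a guide, expect about 0.1 for oligodendrocyte progenitors (OPCs) and 0.4–0.8 otherwise.
2. Rescore 100 times with 50 random markers from the top 500 (OPCs: 25 from 250), then correlate the runs. Trustworthy estimates survive a change of markers.
3. Drop types that fail both checks, since their scores cannot be trusted to reflect abundance. Normally this removes OPCs, leaving neurons, astrocytes, microglia, oligodendrocytes and endothelial cells as covariates.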